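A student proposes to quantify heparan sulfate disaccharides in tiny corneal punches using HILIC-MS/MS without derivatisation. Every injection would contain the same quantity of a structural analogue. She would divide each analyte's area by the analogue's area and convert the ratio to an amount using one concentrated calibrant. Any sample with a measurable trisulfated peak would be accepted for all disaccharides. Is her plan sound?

Write an analyte's area as A = kx + bs + c. Here x is its amount, k its response, s the spike amount, b any contribution per unit spike, and c the system background. If the standard's area is qs, the ratio is

R = kx/(qs) + b/q + c/(qs).

Only the first term shrinks with x. Her conversion therefore requires kx to greatly exceed bs + c in both sample and calibrant. These terms differ between channels, so the trisulfated peak cannot establish that condition for the others.

In practice, ΔUA,2S-GlcNAc,6S can become unmeasurable first. A nonzero b is the likely reason, but is unproven and must be tested.

A solvent blank gives c. The working spike alone gives bs + c, and the difference estimates bs. She should inject both before her calibrant, followed by 0.025 pmol of each disaccharide with and without spike, ideally in triplicate.

If bs is appreciable, lowering s is worth trying, at a possible cost in precision. Subtraction leaves the background's noise. She should replace her acceptance rule with limits for each channel from replicate spiked blanks.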